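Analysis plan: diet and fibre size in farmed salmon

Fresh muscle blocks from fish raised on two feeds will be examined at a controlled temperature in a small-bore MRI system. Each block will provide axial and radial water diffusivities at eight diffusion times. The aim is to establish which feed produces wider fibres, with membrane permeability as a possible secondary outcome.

Water crossing muscle is increasingly hindered by membranes, so radial diffusivity declines from its free value, D0, as diffusion time lengthens. The random permeable barrier model converts this decline into diameter, 2√(D0·τ)/ζ, through a time scale τ and density parameter ζ. Substituting axial diffusivity for D0 risks bias even when sizes look normal. A value above the truth reduces diameter and increases permeability, and one below it does the opposite.

We will first fit block-averaged curves with no parameter fixed. D0 comes out near 0.9 times axial diffusivity in healthy human legs on one scanner, but that is not established for excised fish muscle, so we will calculate our own average ratio.

Every curve will then be refitted with D0 at axial diffusivity, at our ratio and at a lower value. The free fits will remain in the comparison, since the error could differ between feeds.

Permeability will be dropped as an outcome, being unreliable with τ free and governed mainly by D0 with τ bounded. A feed effect will be reported, with its size under each setting, only if all fits agree on its direction.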